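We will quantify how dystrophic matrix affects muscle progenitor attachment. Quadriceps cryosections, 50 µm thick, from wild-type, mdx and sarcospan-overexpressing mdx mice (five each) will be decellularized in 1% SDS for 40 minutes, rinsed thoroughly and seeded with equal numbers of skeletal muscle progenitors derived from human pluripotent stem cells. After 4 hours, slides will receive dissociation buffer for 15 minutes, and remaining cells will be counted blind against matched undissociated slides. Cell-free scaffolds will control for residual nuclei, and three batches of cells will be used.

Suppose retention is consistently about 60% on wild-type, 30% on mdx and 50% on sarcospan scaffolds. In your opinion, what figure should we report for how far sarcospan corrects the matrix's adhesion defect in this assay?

Report that sarcospan corrects about two-thirds of the adhesion defect in this assay. The mdx deficit is 30 percentage points, from 60% down to 30%, and sarcospan recovers 20 of them, giving 20/30, or roughly 67%. Retention on sarcospan scaffolds is about 83% of the wild-type value, but that is not the degree of correction, because mdx scaffolds already reach half the wild-type value without it.

Dystrophic sections differ in fibrosis and architecture, so they might capture different numbers of cells to begin with. That would distort a comparison of raw counts after dissociation. Here, however, each count is divided by that of a matched undissociated slide, so differences in starting number are accounted for, and the percentages describe how well attached cells resist detachment. The cell-free scaffolds cover the possibility that leftover mouse nuclei are counted as progenitors, and all groups receive the same SDS treatment, rinsing and dissociation time. Retention of 30% to 60% is also well clear of both floor and ceiling, so the assay has room to show the differences.

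Give the three retention values together with the correction figure. Calculate its confidence interval with the mouse as the biological replicate, five per genotype, while accounting for cell batch. Since the figure is a ratio of two differences, “about two-thirds” conveys the right precision for this substantial, partial rescue.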